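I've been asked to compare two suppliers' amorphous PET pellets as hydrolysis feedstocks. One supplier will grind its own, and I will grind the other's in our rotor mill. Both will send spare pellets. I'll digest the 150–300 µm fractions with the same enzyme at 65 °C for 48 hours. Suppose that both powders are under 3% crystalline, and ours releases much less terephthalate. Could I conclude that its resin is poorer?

Each resin will have its own processing history, and only one measurement is meant to show that those histories don't matter. Whenever preparation alters something that the check can't see, its effect gets credited to the starting material.

Here the unseen quantity is how the noncrystalline PET is divided. Some is mobile and readily hydrolysed, and some is rigid and more resistant. Grinding can shift the first into the second with little change in crystallinity, probably by frictional heat. If our mill does more of this than theirs, I could reject a perfectly good supplier. So that result alone wouldn't justify the conclusion.

I need to compare each powder with its own pellets. I'll dry them at room temperature and run triplicate calorimetry from 0 to 300 °C at 10 °C/min, using the first heating. At the midpoint of the glass transition, I'll measure the gap between the extrapolated baselines to obtain ΔCp. The mobile fraction is ΔCp divided by 0.405 J/(g·K), and the rigid fraction is one minus the mobile and crystalline fractions.

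If either powder has lost mobile material and gained rigid, I'll regrind both resins in one mill, pre-frozen in liquid nitrogen and kept cold. I'll compare suppliers only once all three fractions match their respective pellets.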